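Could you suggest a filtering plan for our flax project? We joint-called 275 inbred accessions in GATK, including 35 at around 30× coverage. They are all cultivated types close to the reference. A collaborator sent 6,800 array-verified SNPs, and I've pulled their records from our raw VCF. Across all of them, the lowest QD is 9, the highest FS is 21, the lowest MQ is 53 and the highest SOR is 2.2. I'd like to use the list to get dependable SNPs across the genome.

Variant quality score recalibration learns what a good SNP looks like from your own reads at trusted positions, however those positions were verified. Trouble arises when some are badly mapped or strand-biased in your data. The model then accepts similar artifacts, and a sensitive tranche stretches to keep them, so such markers must be removed beforehand.

Your ranges settle that question. The usual grounds for removal are QD < 2, FS > 60, MQ < 40 or SOR > 3, and even your worst values are comfortably clear. Use the list as it stands.

1. Declare all 6,800 extracted records as a VariantRecalibrator resource with training=true and truth=true.
2. Convert your confidence to a prior with Q = −10 log10(1 − p). For 95%, enter 13.
3. Fit the model in SNP mode on the complete raw VCF. I would begin with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
4. Apply it at a truth sensitivity of 99.9%.
5. For routine quality control, make a benchmark from your 35 deep accessions. Keep SNPs that pass hard filters, are called in every one, have a minor allele count of two or more, and are heterozygous in no more than 20%.
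6. Hard-filter a separate copy of the full callset for comparison, and exclude the SNPs it shares with the recalibrated set, since they would hide any difference. You need no comparison of cleaned and uncleaned markers, because those lists would be identical.
7. Run principal components and linkage disequilibrium decay on what is left of each set. If the recalibrated SNPs give fuzzier groups or markedly faster decay than the benchmark, try a tighter tranche, such as 99.5% or 99%.

Treat that comparison as a guide, because it measures errors indirectly and the benchmark is itself hard-filtered. If it looks sound, the passing SNPs from step 4 are your final set.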